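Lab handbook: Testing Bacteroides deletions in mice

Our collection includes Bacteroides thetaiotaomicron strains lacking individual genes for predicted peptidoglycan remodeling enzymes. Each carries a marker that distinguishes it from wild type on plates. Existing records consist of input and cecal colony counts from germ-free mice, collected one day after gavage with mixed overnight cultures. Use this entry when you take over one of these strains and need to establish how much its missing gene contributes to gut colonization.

Always consider the state of the cells at dosing. A mutant that is deformed during growth can look normal by morning, and an overnight dose may then hide most of its disadvantage. Step 2 is the essential safeguard.

1. Photograph mutant and wild type during exponential growth and in stationary phase. Score length, width, and branching. Use the medium that will supply the dose, since medium affects severity. Transcript measurements cannot replace images, because shape can change while expression holds steady.

2. Dose one set of mice with both strains stationary and another with both exponential. Time each harvest from that strain's own growth curve, as mutants may lag, and inspect the actual doses under the microscope. Do not count on the mouse to supply the growing condition. Cells may pass through bile in their starting state and divide only after reaching shelter.

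3. Keep viable dose and handling, including oxygen exposure, alike across sets. Calibrate with colony counts, because deformed cells can change the number of colonies per unit of optical density.

4. Compute a competitive index for every mouse: CI = (mutant/wild type recovered)/(mutant/wild type inoculated). Use the plated ratio of the mixture that mouse received. Test log(CI) between sets directly, and divide one geometric mean by the other to estimate the phase effect.

5. Compete the same mixtures in broth to detect general growth or handling costs. Measure survival after a short bile exposure in each phase to see whether fragility could explain a gap.

Record the phase beside every CI. Differing sets indicate a phase-dependent defect, while two values near one indicate little contribution in this model at this time. Label older records "exponential-phase inocula not tested."

This precaution rests on limited evidence, and early killing is an unconfirmed explanation. It matters less for strains whose shape and stress tolerance are similar in both phases.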